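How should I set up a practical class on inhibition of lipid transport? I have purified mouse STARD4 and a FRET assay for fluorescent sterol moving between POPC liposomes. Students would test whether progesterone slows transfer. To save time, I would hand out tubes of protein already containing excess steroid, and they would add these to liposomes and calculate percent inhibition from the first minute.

Try both orders of addition yourself before writing the handout. At two or three progesterone doses, run your ready-made mixture alongside samples in which steroid sits with the liposomes for two minutes and STARD4 goes in last. Include solvent-matched vehicle and protein-free samples. Read at ten-second intervals for ten minutes, or longer if a curve is still flat or steepening.

The concern comes from human Aster-A and Aster-B carrying TopFluor-cholesterol between DOPC liposomes. After premixing with certain steroids, they pause and then speed up, and higher doses lengthen the pause. A first-minute slope then overstates sustained inhibition. Adding protein last nearly abolishes their pause, with inhibition partial either way. Your system may or may not behave like theirs.

Should both orders pause, check the vehicle curve, mixing and solubility, then try giving the steroid longer with the liposomes. For curves without a pause, students can subtract protein-free slopes from initial slopes and compute 1 − v(progesterone)/v(vehicle). Give the class an order that starts promptly, and hand out premixed tubes only if their full curves show no delay.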